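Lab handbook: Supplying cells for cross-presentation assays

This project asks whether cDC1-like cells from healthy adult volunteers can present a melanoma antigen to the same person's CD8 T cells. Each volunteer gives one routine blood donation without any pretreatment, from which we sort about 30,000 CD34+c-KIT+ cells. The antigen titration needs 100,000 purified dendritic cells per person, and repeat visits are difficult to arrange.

1. Prepare 2,250 human marrow mesenchymal stromal cells (16 Gy) plus 750 OP9-hDLL1 (30 Gy) per round-bottom well. Substituting parental OP9 can cost about 90% of live yield and lower the cDC1-like fraction, leaving the assay short.
2. Next day, add 1,000 progenitors directly, because non-mobilized cells may not expand without feeders.
3. Culture for 14–21 days in FLT3L (100 ng/mL), SCF, TPO, GM-CSF (5 each), IL-7 (1) and M-CSF (0.5), half-feeding weekly, for roughly 100-fold total growth.
4. Verify sorted cDC1-like yield before booking assays, since other laboratories' results are mixed.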